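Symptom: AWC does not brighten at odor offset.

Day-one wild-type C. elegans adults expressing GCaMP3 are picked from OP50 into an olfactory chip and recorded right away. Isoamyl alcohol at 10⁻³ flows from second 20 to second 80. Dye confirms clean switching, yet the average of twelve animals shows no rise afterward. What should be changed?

Hold the worms on a food-free plate first. Feeding can effectively turn this response off, so a flat average is expected straight from the lawn, and more odor is unlikely to help. Test separate animals at 0, 15, 30, 60 and 120 minutes off food, counting chip time. Use the shortest interval that reliably gives peaks above buffer-only switches, and match it across groups. Experience varies among laboratories, so confirm the cause by imaging fed and starved wild types in one session.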